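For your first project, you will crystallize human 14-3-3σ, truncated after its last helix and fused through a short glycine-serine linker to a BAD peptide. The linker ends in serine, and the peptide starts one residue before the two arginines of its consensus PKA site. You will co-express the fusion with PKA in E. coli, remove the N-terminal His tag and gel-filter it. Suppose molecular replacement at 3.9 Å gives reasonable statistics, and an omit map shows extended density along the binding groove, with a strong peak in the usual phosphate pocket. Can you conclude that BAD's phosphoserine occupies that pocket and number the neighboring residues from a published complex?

Molecular replacement should place the 14-3-3 helices reliably, and the omit map supports something occupying the groove. Sulfate or phosphate from the solution could produce the strong peak, although continuous density through it would favor a phosphopeptide. Even then, side chains are poorly resolved at 3.9 Å, so the map cannot establish which residue carries the phosphate.

Borrowing the register from a published complex is safe when the ligand is a synthetic peptide with one phosphate at a known position. Here, the phosphate is installed by a kinase inside a cell, and the chain contains additional serines. PKA strongly prefers its consensus site, but prolonged co-expression can also modify poorer sites, and binding to 14-3-3 could protect and select the product. Neither tag removal nor gel filtration identifies the modified residue.

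The junction therefore matters. It reads Ser-X-Arg-Arg-X-Ser, with the first serine supplied by the linker. If the BAD segment is LRRMSDE, as recalled here without checking, phosphorylation of the intended serine places acidic residues at +1 and +2, a poor fit to the usual preferences of 14-3-3. Phosphorylation of the linker serine instead places leucine at +1 and arginine at +2, a plausible binding sequence. That serine is a much poorer PKA substrate, but tethering gives any phosphorylated form a high local concentration, and a short linker may itself restrict which serine can reach the pocket.

The two assignments differ by five residues. Both would give extended density and a strong phosphate peak, with nearly identical refinement statistics. An intact mass showing one phosphate would not distinguish them either.

The assignment cannot yet be made, because there is a real risk of numbering a linker phosphoserine as BAD's. The peptide should remain unnumbered until the phosphorylation sites are localized by tandem mass spectrometry, preferably from dissolved crystals. If the linker serine is modified or remains ambiguous, the structure should be repeated with that residue changed to glycine or alanine.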